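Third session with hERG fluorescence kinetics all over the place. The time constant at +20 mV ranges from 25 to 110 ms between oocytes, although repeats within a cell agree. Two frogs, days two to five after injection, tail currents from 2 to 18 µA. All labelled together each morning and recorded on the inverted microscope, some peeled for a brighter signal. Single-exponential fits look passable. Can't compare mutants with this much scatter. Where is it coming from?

My best bet is poor voltage control of the membrane you're imaging. An inverted microscope sees the underside, where the narrow gap against the glass adds series resistance and traps potassium. Peeled oocytes flatten and seal to the glass, making this worse, while currents can look normal because they come mostly from exposed membrane.

First, plot your existing time constants against tail amplitude, marking peeling, frog, day and time since labelling. Then record one intact oocyte on the glass and again raised on mesh. Faster fluorescence when raised, or slower in peeled cells, implicates the gap, so keep oocytes raised and unpeeled. If you must peel, coat the glass with high-molecular-weight polyethylenimine, which keeps a conductive layer of saline underneath, and check clamp speed there with the fast voltage dye di-8-ANEPPS.

If kinetics instead track current size, suspect overall clamp error, since 18 µA through 0.5 kΩ costs 9 mV. Aim for tails of 2 to 5 µA on a fixed day, with the bath sensing electrode close by.

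Varying proportions of fast and slow fluorescence components can also hide within passable single exponentials. Overlay normalised traces, subtract bleaching, and inspect residuals over a fixed window, fitting two components if needed. If scatter follows time of day, label small batches just before recording and control bath temperature.

Get wild type consistent first, then interleave it with mutants from the same frog. If scatter persists, try cut-open fluorometry, which images the membrane you clamp.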